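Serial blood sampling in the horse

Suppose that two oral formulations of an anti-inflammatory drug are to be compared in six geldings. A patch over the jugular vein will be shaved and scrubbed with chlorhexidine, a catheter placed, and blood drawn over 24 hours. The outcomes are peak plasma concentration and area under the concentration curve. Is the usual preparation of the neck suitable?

It is. Shaving combined with antiseptic scrubbing does produce microscopic ulcers in equine epidermis, and this matters when skin biopsies are used to assess an injected product. In that setting, only ulceration beyond that at identically prepared control sites can be assigned to the product.

Here, every outcome is measured in plasma, and the drug is given by mouth. No conclusion depends on an intact epidermis, so control patches and pilot biopsies would add nothing. Shave and scrub as usual, place the catheter aseptically, and follow the sampling schedule.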